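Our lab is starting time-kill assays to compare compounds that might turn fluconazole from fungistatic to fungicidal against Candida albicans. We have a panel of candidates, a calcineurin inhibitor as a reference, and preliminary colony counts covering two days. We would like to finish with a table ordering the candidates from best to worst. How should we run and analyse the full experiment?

Build the table on viable counts at 72 h. Stopping at two days and comparing kill rates with your reference can reward the wrong compounds. With cyclosporin A or FK506, counts can fall steeply and then climb as survivors grow, whereas another partner with the same early fall may allow no recovery.

1. Read the MIC of fluconazole alone at 24 and 72 h. A rise of more than twofold indicates tolerance, the slow growth you hope to abolish. Without it, this comparison may tell you little.
2. Start replicates near 10⁵ CFU/ml, with untreated and single-drug controls. Use your reference to benchmark early killing only, and consider fluconazole plus brefeldin A for lasting killing.
3. Sample at 0, 24, 48 and 72 h, including cultures that seem cleared.
4. Wash the cells and plate on drug-free agar. Include 100 µl undiluted, for a limit of 10 CFU/ml, and a wide dilution series at late times.
5. Rank by net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs is conventionally fungicidal.
6. Calculate rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and compare it with replicate scatter. Give 24 h killing its own column.
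7. Record candidates below detection as tied, and try larger plated volumes or lower partner doses to separate them. Continue longer if changing counts could alter the order.
8. Confirm the leaders in a 72 h dose matrix. Resuspend each well, spot 2 µl on drug-free agar and incubate for 24–48 h. Blank spots support killing but can miss sparse survivors.

Evidence for the regrowth is confined to wild-type cells in rich medium at single doses, and its cause is unknown, so check your own reference curves. Empty plates establish neither sterility nor efficacy in animals.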